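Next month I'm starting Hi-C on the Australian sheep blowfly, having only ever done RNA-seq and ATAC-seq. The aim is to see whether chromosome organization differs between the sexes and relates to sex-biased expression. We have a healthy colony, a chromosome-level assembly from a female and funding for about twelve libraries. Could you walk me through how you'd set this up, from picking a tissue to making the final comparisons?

I'd use adult heads, which avoid gonadal differences and most highly polytene tissue.

- Prepare four independent pools per sex, each about 30 age-matched virgin heads, saving siblings for RNA-seq. Reserve four libraries for piloting and repeats.
- Use an in situ kit, typically fixing with 1–2% formaldehyde for 10 minutes. Check libraries shallowly, then sequence about 200 million pairs each.
- Process with pairtools and cooltools, matching contact counts per chromosome. Compare contact decay, compartments (100 kb) and insulation (10–25 kb).
- Test whether changes at sex-biased genes exceed those at expression-matched unbiased genes, using pools as replicates.

Analyze the gene-poor, repetitive X separately, since copy number can mimic folding differences. If the female Xs pair, the lone male X may also be more flexible and show shallower decay at matched coverage, so check whether silent regions share any shift before linking it to expression. Your assembly lacks the Y, so mask regions with excess male coverage, where Y reads may mismap.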